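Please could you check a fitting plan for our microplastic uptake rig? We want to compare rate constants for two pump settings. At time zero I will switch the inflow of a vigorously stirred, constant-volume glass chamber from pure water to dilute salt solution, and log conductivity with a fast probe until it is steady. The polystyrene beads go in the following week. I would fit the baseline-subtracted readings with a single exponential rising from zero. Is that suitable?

It is suitable, and you should go ahead. The forced-zero exponential becomes misleading when plastic particles take up a solute quickly at first and more slowly afterwards. One constant then has to represent two timescales, and comparisons between materials can flip.

Your chamber will contain no beads during these runs. You are measuring the replacement of water in a well-mixed volume, so neither diffusion into a polymer nor binding to its surface contributes. The mass balance is dC/dt = (Q/V)(Cin − C), where Q is the flow, V the liquid volume and Cin the incoming concentration. Starting from pure water, its solution is C = Cin[1 − exp(−kt)], with k = Q/V. That is exactly the curve you propose, with a single timescale and a true zero.

Take time zero as the moment the salt solution reaches the chamber, hold the temperature steady, and log for about five times V/Q. Fit each run through the origin, check k against the measured flow divided by the volume, and compare the two pump settings directly.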